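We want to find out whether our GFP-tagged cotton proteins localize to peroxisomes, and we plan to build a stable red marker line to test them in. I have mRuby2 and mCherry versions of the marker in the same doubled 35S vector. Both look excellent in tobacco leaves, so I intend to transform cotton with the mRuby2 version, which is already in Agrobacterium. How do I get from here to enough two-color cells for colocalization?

Use the mCherry version. Your plan depends on a marker that is still visible after regeneration, and tobacco only shows that the construct works. In cotton, mRuby2 tends to be weak in callus and barely detectable in embryos, while mCherry holds steady. tdTomato is brighter, but its doubled size makes it less attractive for fusions.

Even bright callus is no guarantee. G3GFP goes pale in embryos while sfGFP and Clover stay strong in the same vector. These rankings are qualitative, come from a single cultivar and may include insertion effects, so check your marker as you go.

1. Generate several independent mCherry lines and empty-vector controls. If you want to try another red protein, regenerate it alongside them with the same backbone and promoter.
2. Image callus, stage-matched embryos at about four months, and regenerated organs without changing the red settings. This check after differentiation matters most.
3. Subtract the matching empty-vector background and divide any candidate's signal by the mCherry signal. If the ratio sinks across lines as embryos form, suspect the protein. Doubled 35S can be strongly active in these embryos, so turn to promoter or tissue explanations when both reporters fade.
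4. Run PCR and a western blot before writing off dim plants as untransformed or silenced. For green signals, favor young tissue, since old leaves can look faint despite containing plenty of protein.
5. Grow the next generation and confirm that red fluorescence segregates with the transgene and shows the expected peroxisomal pattern.
6. Infiltrate cotyledons of those seedlings with your target, preferably tagged with sfGFP or Clover.
7. Isolate protoplasts two to three days later and image both channels, including single-color controls for bleed-through.

Each cell now needs to receive only one construct, so two-color cells should be much more common than after infiltrating two together. They will still be a small minority, so prepare enough protoplasts to manage with fewer than one in ten.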